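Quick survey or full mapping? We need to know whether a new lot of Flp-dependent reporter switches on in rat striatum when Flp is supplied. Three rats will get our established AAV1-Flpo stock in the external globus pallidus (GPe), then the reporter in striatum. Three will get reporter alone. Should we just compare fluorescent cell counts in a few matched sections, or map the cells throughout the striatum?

Top answer: Many would worry about expression without Flp, but your reporter-alone group tests that directly. You are also delivering something across a reciprocal connection, where it can reach a cell through either an incoming synapse or the cell's own axon. That matters whenever a conclusion rests on which way it came, and projection size won't settle the issue.

From rat GPe, AAV1 appears to reach mainly recipient neurons despite the massive striatal projection. Labs differ on this, so anyone claiming connectivity should check the labeling against GPe terminal and retrograde tracer distributions.

Your question, though, is only whether the lot responds to Flp. Some cells may well acquire it retrogradely, but they make the same enzyme and provide an equally valid test. Take the quick survey. Allow more than two weeks for expression, image matched sections at identical settings, and accept the lot if labeling is clear with Flpo and essentially absent without it.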